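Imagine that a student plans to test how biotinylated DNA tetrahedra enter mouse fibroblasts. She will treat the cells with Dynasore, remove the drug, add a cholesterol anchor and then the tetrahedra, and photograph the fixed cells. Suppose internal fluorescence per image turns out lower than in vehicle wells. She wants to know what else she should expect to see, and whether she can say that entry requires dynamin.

A quick claim of dynamin dependence would treat all the missing fluorescence as blocked entry, although less binding or fewer cells would also dim the images.

**1. Should she expect the missing tetrahedra to collect on the surface?**

She should not assume any direction. With DNA nanospheres on cultured endothelial cells, inhibitor pretreatment can reduce surface and internal signals together, despite anchors. Why the surface signal drops has not been established. For tetrahedra on fibroblasts, such a drop is a possibility, as is a level or rising signal, so she has to measure it.

**2. How can she get the measurements she needs?**

She treats with 120 µM Dynasore or vehicle in basal medium for 30 minutes at 37 °C. She washes before and after adding anchor, then incubates with tetrahedra for 30 minutes at 37 °C, using one buffer for all wells because buffer influences attachment and uptake.

Next she washes, fixes with 4% paraformaldehyde and washes again. A 30-minute streptavidin-AF488 stain reveals external particles. After four PBS washes and 15 minutes of 0.5% Triton-X, a 30-minute streptavidin-AF647 stain reveals internal ones. Both stains are made in PBS with 1% BSA.

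Finally, she counts nuclei and reports each signal per cell and per cell area. Since dyes differ in brightness, each is compared with its own vehicle control.

**3. Which outcomes allow a claim of impaired entry?**

Lost or shrunken cells allow none until she repeats with less drug or gentler handling. On healthy cells with undiminished surface signal, lower uptake carries its usual meaning. On healthy cells with diminished surface signal, her first option is to try titrating tetrahedra or anchor on vehicle cells down to that level. She should then claim only the uptake deficit that survives this comparison, and leave dynamin's role undecided if none does.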